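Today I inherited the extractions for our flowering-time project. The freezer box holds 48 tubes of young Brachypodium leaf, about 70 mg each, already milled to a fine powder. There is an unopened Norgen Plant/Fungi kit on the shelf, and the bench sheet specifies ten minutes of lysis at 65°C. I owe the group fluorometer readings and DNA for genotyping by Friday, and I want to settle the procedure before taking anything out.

Do I have any reason to depart from the sheet? With this CTAB kit, heating can reduce recovery from young eudicot crop leaves such as melon or squash, possibly because dissolved mucilage interferes with the column. For those I would lyse on the bench.

My tubes contain Brachypodium, which is a grass. That advantage does not carry over, and leaving out the heat could cost me something like a quarter of the DNA. I will keep 65°C.

Each tube gets 500 µL Lysis Buffer L, 1 µL RNase A and 20 seconds of vortexing, followed by ten minutes in the block with a couple of inversions. I have no grounds for extending that time. Next I will mix in 100 µL Binding Buffer I, give the tubes five minutes on ice, and spin through the filter columns for two minutes at 20,000 × g. The rest follows the kit booklet.

After the routine purity and gel checks, I will dilute each eluate from its own reading. I can switch the block on now.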